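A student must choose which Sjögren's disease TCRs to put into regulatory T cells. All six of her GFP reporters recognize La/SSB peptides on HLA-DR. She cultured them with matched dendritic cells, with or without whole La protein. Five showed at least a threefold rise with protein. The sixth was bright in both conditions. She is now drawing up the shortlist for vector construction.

**1. Can she shortlist on fold change?**

Not yet. Dendritic cells make La and may already display its peptides. A genuinely autoreactive TCR could then fire in both wells and give a ratio near one. She might discard a receptor that sees naturally presented La.

**2. What should she run first?**

She should treat both unloaded and loaded presenters with HLA-DR-blocking antibody or its isotype, each at 10 µg/mL. She should also test the donor's monocytes or blood mononuclear cells, whose quieter baselines may reveal dependence on added La. Using percent GFP-positive cells, she calculates loaded minus unloaded, and unloaded with isotype minus unloaded with blockade. Replicate variation and an irrelevant TCR set the thresholds.

**3. Which result keeps the sixth receptor in contention?**

A high, blockable unloaded signal does, especially if added La activates it on quieter presenters. Brightness without any presenters instead suggests tonic activity. Blockade cannot exclude alloreactivity or cross-reactivity, so before crediting endogenous La she should test donors sharing only the restricting allele and knock down La in the presenters.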